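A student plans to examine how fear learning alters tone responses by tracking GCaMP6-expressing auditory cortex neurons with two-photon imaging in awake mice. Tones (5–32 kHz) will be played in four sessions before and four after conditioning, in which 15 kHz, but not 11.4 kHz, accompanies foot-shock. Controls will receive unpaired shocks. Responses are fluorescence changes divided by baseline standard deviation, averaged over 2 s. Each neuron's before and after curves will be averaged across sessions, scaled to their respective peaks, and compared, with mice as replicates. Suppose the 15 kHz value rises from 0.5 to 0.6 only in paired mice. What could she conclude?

The quantity being compared is the response at 15 kHz divided by the response at that curve's peak, and the peak is determined separately before and after conditioning. A rise from 0.5 to 0.6 can therefore come from either part of the fraction. A neuron responding with 5 units at 15 kHz and 10 at its peak starts at 0.5. It reaches 0.6 if those responses become 6 and 10, or 5 and 8.3, or 3 and 5. The response to the shock-paired tone has grown, stayed constant or fallen, with identical scaled results.

A peak decline of only about 17% is enough, which is well within the plausible range for cortical plasticity. Unpaired controls make shared habituation, indicator drift and shock exposure unlikely explanations, but they cannot resolve this ambiguity, because pairing itself could suppress responses to other frequencies.

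Division by baseline standard deviation is a smaller concern for the scaled curves. A change in noise that rescales every frequency equally cancels on peak scaling. It matters when unscaled amplitudes are compared, however, and substantially weaker responses can produce noisier, flatter curves that lift many off-peak values together.

She could conclude that pairing increased the 15 kHz response relative to each neuron's strongest response. She could not yet conclude that responses to 15 kHz strengthened, or that the change was specific to that tone. She should compare the same neurons' unscaled curves at every frequency, using ΔF/F as well as baseline-SD units, and contrast the changes between paired and unpaired mice. A rise at 15 kHz with stable responses at 11.4 kHz and the original peak would support selective enhancement. A steady 15 kHz response with declines elsewhere would mean that it was selectively spared, while similar scaled rises across off-peak frequencies would indicate broader tuning.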